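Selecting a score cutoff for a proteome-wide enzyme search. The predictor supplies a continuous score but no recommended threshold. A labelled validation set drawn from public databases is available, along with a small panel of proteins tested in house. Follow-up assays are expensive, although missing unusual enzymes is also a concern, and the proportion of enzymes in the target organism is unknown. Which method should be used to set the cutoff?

I'd set the cutoff by assay budget, ranking the proteome and using the validation set to establish a minimum acceptable score. Base that minimum on sensitivity and false positive rate, which don't depend directly on the unknown enzyme fraction.

- Remove validation proteins with more than about 30% identity to the training data, so that performance reflects unusual enzymes.
- Check that negatives have a known noncatalytic function, since a missing EC number is weak evidence even in well-annotated entries. Hidden enzymes can inflate the false positive rate and push your cutoff too high. Without looking at scores, set aside negatives whose names, families or GO terms suggest catalysis, and see whether including the uncertain ones changes the cutoff.
- At each cutoff, calculate sensitivity (s) and false positive rate (f), bootstrapping sequence clusters for uncertainty.
- Estimate precision as sp / [sp + f(1 − p)], where p is the enzyme fraction. Try 0.2 to 0.4 for a whole proteome, and go down to 0.05 if known enzymes have been removed. With 80% sensitivity and a 5% false positive rate, precision is 80% at p = 0.2 but only 46% at p = 0.05.
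- Choose the lowest cutoff that gives an affordable hit rate, perhaps one in two, under your pessimistic estimate of p.
- Use the in-house panel as an independent check, since it is too small for tuning. If several confirmed enzymes fall below the cutoff, investigate before ordering assays.

Spend about 80% of your assays on high scorers, taking only one or two per family. Reserve the rest for unusual candidates near or below the cutoff that have other support, such as conserved putative catalytic residues, a Foldseek match or a suggestive gene neighbourhood.

If you have a cheap secondary screen, a cutoff giving 90 to 95% sensitivity is better. If you can put numbers on the costs of misses and wasted assays, minimize expected cost instead. Maximum F1 and Youden's index both impose tradeoffs that may not match yours.

Run about a quarter of the assays first, spanning a range of scores, and adjust before committing the rest. Count insoluble proteins and those without a credible test substrate as unresolved, or you will raise the cutoff for the wrong reason.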